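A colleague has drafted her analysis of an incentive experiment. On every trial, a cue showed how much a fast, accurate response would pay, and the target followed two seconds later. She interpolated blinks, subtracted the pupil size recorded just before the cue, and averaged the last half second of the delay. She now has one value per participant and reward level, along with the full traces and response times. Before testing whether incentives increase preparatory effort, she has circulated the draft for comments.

Review: The change that matters most is to make dilation rate the primary outcome. Effort appears to be mobilised shortly before it is needed, and the pupil trails behind. Her average therefore covers a period when little size difference has built up, and it could show nothing even if reward clearly steepens the rise. Her distant baseline probably adds noise from drift and the cue response.

The design is suitable, since pay depends on performance. Expect a much weaker effect when it does not. She should proceed as follows.

1. Plot the trace pooled over all conditions and locate the start of its final climb, expected around 700 ms before the target. Fix this point before comparing reward levels.
2. Close the window 300 ms after onset, ahead of the cognitive response that emerges at roughly 400 ms. Use about 200 ms if a light reflex is possible.
3. With cleaned size p and time t in seconds, compute Σ(t − mean t)(p − mean p) / Σ(t − mean t)². This slope needs no baseline.
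4. Do this for each participant's condition averages and compare reward levels. Single-trial slopes can instead feed a mixed model, once their reliability has been checked.
5. Verify that the climb is approximately straight and that modest window changes preserve the effect's direction. These timings rest on limited evidence.
6. Re-baseline to the 500 ms preceding the target. A gap within 200 ms after onset points to preparation, but it reflects the same ramp and is not independent support. Later gaps may inherit it too.
7. Ask whether steeper slopes accompany quicker responses and whether size differences fade before feedback. Both favour an effort interpretation, as would a weaker effect with guaranteed pay, though arousal cannot be ruled out.

Her original average should remain as a secondary outcome, since simpler tasks can show size effects before the target.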